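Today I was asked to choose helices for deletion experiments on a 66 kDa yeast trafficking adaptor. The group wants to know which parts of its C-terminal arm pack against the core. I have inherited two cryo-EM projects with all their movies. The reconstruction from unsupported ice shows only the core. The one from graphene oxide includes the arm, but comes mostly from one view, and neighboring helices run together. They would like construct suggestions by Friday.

Such pairs of maps can arise when the air–water interface damages most molecules in free ice, while a support protects them but lays them down alike. Some molecules may escape damage at other angles, hidden by the majority. I need those views, because directional smearing could invent the very contacts I am supposed to test.

I will learn the arm's appearance from the graphene oxide averages, then reopen the entire unsupported stack, discards included. The essential move is to take out the big core-only classes and reclassify the rest in 2D with more classes, repeating until complete views stop emerging. I will save sparse classes with an arm and clear secondary structure, without trusting 3D sorting to find them.

If they fill angular gaps, I will combine the intact particles, deduplicate and refine. This rescue has little testing behind it, so I must confirm strong arm density and better directional resolution before proposing deletions. Should it offer no new views, I will request a short 30–35° tilt test, accepting some signal loss, and postpone the constructs.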